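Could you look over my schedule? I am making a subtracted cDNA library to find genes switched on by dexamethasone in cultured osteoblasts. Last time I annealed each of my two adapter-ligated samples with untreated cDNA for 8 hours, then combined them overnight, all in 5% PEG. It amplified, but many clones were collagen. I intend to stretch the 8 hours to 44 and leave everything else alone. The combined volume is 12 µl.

Change the second incubation too, or you may get nothing to clone. Only duplexes carrying both adapters amplify exponentially, and after 44 hours the leftover strands are too dilute to form many. Extra cycles are no dependable rescue.

When you combine the tubes, skip denaturation and add 3 µl of 55% PEG. This takes you to 15% and gets annealing moving again. Allow 24 hours before fill-in and PCR.

Trouble at constant PEG can begin around 18 hours, although that figure is thinly supported. Keep an 8-hour reaction alongside, and compare yield and collagen depletion.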